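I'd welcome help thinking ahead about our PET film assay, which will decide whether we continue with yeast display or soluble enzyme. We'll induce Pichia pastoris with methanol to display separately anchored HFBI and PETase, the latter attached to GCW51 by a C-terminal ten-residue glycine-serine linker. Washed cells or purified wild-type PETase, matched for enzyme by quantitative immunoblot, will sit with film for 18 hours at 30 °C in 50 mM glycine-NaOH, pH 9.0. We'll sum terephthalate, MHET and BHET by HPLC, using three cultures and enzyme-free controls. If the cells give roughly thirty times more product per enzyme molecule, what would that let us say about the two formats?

If I imagine choosing display and later finding that the advantage was false, I'd look first at the enzyme count, which enzyme-free controls cannot check. GCW51 fusions are covalently attached to wall glucan, so any that fail to enter the gel go uncounted and inflate the product per molecule. Erasing a thirtyfold difference would mean missing about 97% of the enzyme. Simply boiling cells in SDS could miss a great deal, but with glucanase release and standards in the linear range, I'd expect roughly twofold or threefold error at worst. That changes the number while preserving the ranking.

Could the linker have distorted PETase, so that I'm comparing different catalysts? Its C-terminus lies away from the substrate cleft and routinely tolerates tags, and ten glycine and serine residues make a flexible spacer. Distortion would also be far more likely to reduce activity than to raise it thirtyfold, so I'd dismiss that explanation.

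Then I think about the 18 hours. Soluble wild-type PETase is fairly fragile and may lose activity during the incubation, while tethered enzyme may last longer and HFBI helps hold the cells against the film. These effects could explain much of the gap, but they are real properties of the formats being chosen between. They limit what I can say about mechanism without invalidating the comparison.

I'd therefore read the result as showing that cells displaying both HFBI and PETase release roughly thirty times more product per measured enzyme than soluble PETase, on this film, at this loading and under these conditions. Provided the blot counts wall-released enzyme, that is good reason to continue with display. It wouldn't show that the active site is intrinsically faster, or that tethering alone deserves the credit. To apportion the benefit, I'd add cells displaying PETase without HFBI and a time course, then check a few enzyme loadings before scaling up.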